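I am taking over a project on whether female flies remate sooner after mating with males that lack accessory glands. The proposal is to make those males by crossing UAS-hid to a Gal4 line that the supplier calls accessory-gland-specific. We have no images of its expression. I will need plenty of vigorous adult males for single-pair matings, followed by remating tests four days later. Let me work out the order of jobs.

The driver comes first, because I am trusting a label with a lethal transgene. The salivary gland drivers AB1-, C147-, T155- and 34B-Gal4 leave no larvae with hid. Perhaps that reflects activity in vital tissues, or possibly harsher gland ablation, but either way the label doesn't predict survival. Unheated third-chromosome hsp70-Gal4 does give glandless larvae that can pupariate. It targets salivary glands, though, so it is no replacement here. My line may well be sound, and a pilot will tell me.

I'll cross it, and a second accessory gland driver, to UAS-GFP.nls alone and to UAS-hid with the reporter, rearing about 50 hatchlings per cross at 25°C. I'll search reporter-only larvae, pupae and adults for stray green nuclei, which hid could wipe out. From the hid crosses I'll count adult males, dissect some at mating age, and check that the others court and copulate.

I'll schedule the female assays with whichever driver gives confined expression, missing glands and enough mating males. If neither does, I'll order another driver.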